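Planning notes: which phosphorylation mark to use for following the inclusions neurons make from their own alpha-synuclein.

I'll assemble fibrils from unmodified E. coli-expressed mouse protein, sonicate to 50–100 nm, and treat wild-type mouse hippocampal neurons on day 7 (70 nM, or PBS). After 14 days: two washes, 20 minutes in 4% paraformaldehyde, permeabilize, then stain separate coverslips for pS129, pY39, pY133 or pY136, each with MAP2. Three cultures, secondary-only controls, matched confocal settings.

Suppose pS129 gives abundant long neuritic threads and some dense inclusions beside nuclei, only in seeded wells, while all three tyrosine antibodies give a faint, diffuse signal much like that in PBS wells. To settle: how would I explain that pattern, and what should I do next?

The pattern would mean that the neurons have built inclusions from their own alpha-synuclein, and that these are rich in pS129 but show no detectable enrichment of the three tyrosine marks. I should use pS129 to follow them.

Could the antibody just be showing me the fibrils I added? Bacterially expressed protein is unphosphorylated, and any direct cross-reaction should give puncta on cell surfaces or in endosomes. Seeds phosphorylated after uptake would also be mainly punctate. A small dose of 50–100 nm fragments, partly degraded over two weeks, cannot plausibly account for abundant threads many micrometres long together with dense inclusions beside nuclei. Those structures require growth by recruitment of the neurons' protein, so any seed contribution is too small to change the choice.

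The pS129 contrast is strong because only a small fraction of normal soluble alpha-synuclein carries this mark, whereas aggregated protein accumulates it. The tyrosine signals, being alike in seeded and PBS wells, represent basal phosphorylation or background. They don't prove those modifications are absent, since low occupancy, buried epitopes or weak antibodies would look the same, but they are of no use as inclusion markers under these conditions.

Next I'll set a single pS129 threshold from the PBS wells, measure positive area per MAP2 area, and count somatic inclusions per neuron, treating each culture as one replicate. Then I'll run a time course at 4, 7, 10 and 14 days after seeding.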